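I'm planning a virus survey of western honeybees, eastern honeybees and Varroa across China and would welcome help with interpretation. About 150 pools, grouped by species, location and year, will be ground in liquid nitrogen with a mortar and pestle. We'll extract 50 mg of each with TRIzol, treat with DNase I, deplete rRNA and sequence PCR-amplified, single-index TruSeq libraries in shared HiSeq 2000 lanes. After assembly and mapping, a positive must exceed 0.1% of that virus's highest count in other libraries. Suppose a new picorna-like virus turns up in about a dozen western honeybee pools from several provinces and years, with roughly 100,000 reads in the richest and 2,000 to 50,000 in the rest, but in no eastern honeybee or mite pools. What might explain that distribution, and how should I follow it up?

A relative threshold relies on leakage being small compared with true signal. Single indexing permits misassignment, but the HiSeq 2000 uses non-patterned flow cells, where it is typically a few tenths of a percent or less, spread across libraries. Here the cutoff is about 100 reads, while the other positives hold 2 to 50% of the richest count. Misassignment falls well short. Mortar carryover would require roughly 1 to 25 mg of the richest powder in each 50 mg sample, assuming similar depths, and would have to spare the other species. That is implausible across a dozen pools.

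Ribosomal depletion relies on probes matching the sample, and many kits were designed for mammals. Poor depletion in bees or mites could hide weak positives, so usable depth matters for the negatives. However, the two honeybees have very similar rRNA, making this an unlikely explanation for thousands of reads against none.

Whole bees also contain pollen and gut organisms, so reads alone cannot identify the host. Recurrence at these counts fits bee infection, although a recurring dietary or parasite source remains possible.

The likeliest reading is a real, geographically widespread virus associated with western honeybees, reflecting host preference or exposure through managed colony movements, with no evidence of Varroa transmission. Follow-up should use RT-qPCR on fresh extractions, including eastern honeybees and mites from the same sites. Comparing genomes between pools should reveal distinct variants, while phylogenetic placement and tagged negative-strand RT-PCR on dissected tissues would test whether it replicates in bees.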